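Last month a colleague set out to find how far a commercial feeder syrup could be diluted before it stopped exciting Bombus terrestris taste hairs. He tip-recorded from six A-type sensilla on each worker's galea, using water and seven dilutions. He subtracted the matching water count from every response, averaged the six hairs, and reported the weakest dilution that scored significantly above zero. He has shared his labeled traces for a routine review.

**Review:** The threshold should be recalculated from sensilla 1–3, counted from the tip, with sensilla 4–6 removed for every bee.

His subtraction assumes that water evokes as many spikes in syrup as it does alone. However, sugars can suppress water firing, which is stronger in sensilla 4–6. A hair that gains sugar spikes while losing as many water spikes scores zero despite detecting the syrup. Half his recordings come from these positions, so the reported concentration may be too high, although by how much is unknown. Re-sorting will not separate the two kinds of spike, and an additive position term cannot follow a background that varies with dilution.

He should return to the unsubtracted counts for each retained hair and fit `spikes ~ dilution + (1|bee) + (1|bee:hair)`, with dilution categorical. The report should give the weakest syrup significantly above water after Holm correction and the next weaker one.

Support for the hair ranking is slim, so he should first check it against his blanks. The result will describe these sensilla and may differ from what bees detect when feeding.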